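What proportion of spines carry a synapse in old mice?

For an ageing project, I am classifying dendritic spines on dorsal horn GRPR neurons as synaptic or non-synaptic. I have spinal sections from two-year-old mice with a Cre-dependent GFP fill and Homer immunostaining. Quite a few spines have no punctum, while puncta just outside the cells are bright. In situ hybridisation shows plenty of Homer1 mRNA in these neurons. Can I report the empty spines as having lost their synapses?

No, because GRPR neurons show that pattern without any need to invoke ageing. Many of their excitatory synapses have very little detectable Homer, so innervated spines can look empty. The cause is unknown. Both of your controls, bright adjacent puncta and ample mRNA, are expected even when the stain is missing synapses on these cells.

You need another postsynaptic label. Deliver Cre-dependent AAV-PSD95-tagRFP with the GFP vector to young and old mice, adding tamoxifen after four to five days if your line is CreERT2. Fix about 18 days after injection. Restrict scoring to dendrites that express both proteins, or a cell that missed the red vector will appear denervated. For each animal, divide tagRFP-positive spines by all spines examined. Most should be positive in young adults. Co-stain some sections for Homer to see how many tagged spines your original approach would misclassify.

Interpret any age difference cautiously. The tag may not show every synapse, and overexpressed PSD95 could mask a real loss. Check that tagged spines contact glutamatergic boutons, and compare spine density with fill-only mice at each age.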